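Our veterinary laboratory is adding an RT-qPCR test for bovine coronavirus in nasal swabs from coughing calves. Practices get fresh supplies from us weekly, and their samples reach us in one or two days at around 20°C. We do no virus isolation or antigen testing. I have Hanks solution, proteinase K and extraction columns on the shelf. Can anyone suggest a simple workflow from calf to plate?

The usual first attempt is to collect into Hanks and digest at the laboratory, but RNA can degrade in mucus along the way, and you must uncap infectious samples. Have vets swab directly into enzyme water instead. Combine 20 µL of 20 mg/mL proteinase K with 980 µL of nuclease-free water per tube. Even unbuffered, it has a shelf life of about two weeks. Before opening returns, incubate for 30 minutes at 37°C and another 30 at 75°C. Cattle samples are an extrapolation, so validate inactivation and recovery, including paired calf swabs.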